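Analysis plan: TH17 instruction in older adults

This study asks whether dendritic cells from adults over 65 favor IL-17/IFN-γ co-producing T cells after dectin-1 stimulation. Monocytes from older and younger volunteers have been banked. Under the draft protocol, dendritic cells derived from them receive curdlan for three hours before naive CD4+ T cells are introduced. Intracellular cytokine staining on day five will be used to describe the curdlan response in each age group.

The protocol will gain two conditions per volunteer: 48 h priming, and 3 h priming followed by co-culture with active TGF-β1 (20 ng/ml). Three hours alone could give the opposite phenotype to prolonged priming, because curdlan-treated cells have yet to activate the TGF-β that suppresses IFN-γ co-production.

The endpoint is the number of double-positive cells over all IL-17+ cells. We will compare conditions within volunteers before comparing ages. If both additions lower the endpoint, early co-production will be attributed to insufficient active TGF-β at mixing. Age effects will be reported separately for each priming duration.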